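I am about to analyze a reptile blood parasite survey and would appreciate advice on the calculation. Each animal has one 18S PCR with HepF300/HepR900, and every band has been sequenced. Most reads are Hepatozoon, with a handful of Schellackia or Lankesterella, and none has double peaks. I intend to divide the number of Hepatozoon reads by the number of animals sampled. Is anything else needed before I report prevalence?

Your numerator may be too small. In co-infected animals, these primers tend to amplify Schellackia or Lankesterella at Hepatozoon's expense, and there need be no double peaks to warn you.

1. Reclassify that handful as unknown for Hepatozoon.
2. Run hemogregarine-specific PCR or melt-curve qPCR on them. Finding gamonts on a smear also counts as positive, but a negative call needs the molecular test.
3. With P positives and U still unknown among N animals, report detected prevalence from P/N to (P+U)/N.

This bias rests on few observations, and known mixtures would test it under your conditions.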